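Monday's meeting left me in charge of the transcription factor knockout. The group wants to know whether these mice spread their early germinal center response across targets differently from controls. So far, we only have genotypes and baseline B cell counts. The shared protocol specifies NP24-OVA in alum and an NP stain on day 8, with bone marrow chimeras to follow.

I need an actual contest before I can measure one. At NP24, hapten binders will swamp carrier binders, potentially hiding the phenotype, and chimeras on that antigen won't rescue it. I'll test loadings around three and nine in wild types until I have an OVA-led and an NP-led response, each with a visible minority. Then I'll give each conjugate to both genotypes, stain for both specificities, and calculate the usual leader's frequency over its rival's per mouse. Altered dominance should move that ratio the same way whichever antigen leads.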